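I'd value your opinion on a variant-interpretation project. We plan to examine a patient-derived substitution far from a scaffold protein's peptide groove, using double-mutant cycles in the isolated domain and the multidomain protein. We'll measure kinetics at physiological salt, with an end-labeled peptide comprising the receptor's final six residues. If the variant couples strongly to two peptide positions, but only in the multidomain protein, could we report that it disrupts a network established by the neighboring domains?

That would take you from a truncated, modified ligand to a statement about the protein with its natural partner. The step is uncertain because a coupling can't be assigned to the protein alone. It is measured for one complete arrangement of protein, ligand and label, and may not survive in another.

Your arrangement contains six receptor residues and a nearby dye, whereas the patient's contains the whole receptor. You could thus assign the variant a mechanism that operates only with your probe. The second peptide position offers less reassurance than it seems to, since it shares the same truncation and label.

Distal couplings with exactly that sort of support can vanish with a longer peptide, making the multidomain protein look more like the isolated domain. Affinity can stay almost unchanged throughout. We don't know the reason, or how common this is, so you need to measure it before naming a network.

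Run the variant's cycles, and a couple of near-zero controls, with the receptor's last fifteen residues as well, in both constructs. Inspect the traces at each length, because the short peptide may give two phases, and calculate Kd from on and off rates for the same conformation. Replicate the cycles and subtract isolated from multidomain coupling. Even good data leave differences below 0.2–0.3 kcal/mol doubtful. If a clear difference appears with both peptides, report that the neighbors affect this residue's coupling across the ligands tested. If it appears only with the hexamer, restrict your claim to that labeled complex.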